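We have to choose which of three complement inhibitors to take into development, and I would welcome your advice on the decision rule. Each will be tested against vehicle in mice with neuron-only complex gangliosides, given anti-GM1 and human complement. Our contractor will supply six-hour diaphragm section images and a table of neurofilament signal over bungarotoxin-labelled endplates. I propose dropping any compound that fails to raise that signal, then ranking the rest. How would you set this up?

That rule could eliminate your best compound. Injured terminals in this model often break apart without losing their stain, and signal readings can miss real protection. Have the contractor select endplates by bungarotoxin alone and score the images blind, against definitions agreed in advance. Terminals with distinct, continuous branches count as normal. Fragmented or absent ones count as abnormal, regardless of brightness. Request the percentage normal for every mouse, and confirm comparable anti-GM1 exposure. Rank the compounds by their improvement over vehicle in that percentage, with confidence intervals based on animals, and choose from that ranking.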